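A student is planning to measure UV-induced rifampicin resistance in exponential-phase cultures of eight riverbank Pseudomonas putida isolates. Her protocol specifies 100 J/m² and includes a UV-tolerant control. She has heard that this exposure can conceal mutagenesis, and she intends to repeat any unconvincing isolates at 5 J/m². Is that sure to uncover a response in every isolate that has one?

**1. Can she count on the lower dose?**

She can count on it to expose responses that 100 J/m² understates or hides in growing P. putida. The gain holds for UV-sensitive strains and for more tolerant rulAB carriers, and an apparently silent strain can rise severalfold to tens of times. Catching every isolate is not guaranteed, because some might respond best at another dose.

**2. How should she run the comparison, and why isn't her control enough?**

A tolerant control responds at 100 J/m² even when an isolate's response is concealed. She should share each of at least three independent cultures among 0, 5 and 100 J/m², with Pol V-positive and Pol V-negative controls throughout. She measures survival at once and the resistant fraction after overnight regrowth. Induction is that fraction divided by the unirradiated fraction.

**3. What should she report?**

A clear increase at either dose shows UV mutability. It does not establish Pol V, since P. putida lacking it responds about fivefold at 5 J/m². She should report responders as mutable and, provided the controls work, take double negatives through a broader dose series.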